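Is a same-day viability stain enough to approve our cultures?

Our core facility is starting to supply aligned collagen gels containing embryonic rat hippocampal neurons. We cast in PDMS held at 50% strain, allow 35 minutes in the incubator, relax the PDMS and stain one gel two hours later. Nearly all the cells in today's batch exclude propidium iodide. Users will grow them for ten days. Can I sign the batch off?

Best answer: Recast the batch, relaxing the PDMS after about five minutes at room temperature, and postpone approval until at least day 3. Your present schedule squeezes collagen that has already solidified. Neurons treated this way can exclude dye at two hours and still be mostly dead three days later, even if they were rounded at the time. Stress carried through the network is the likely cause, though that is unproven.

Load the mixture ice-cold, let the mould go when short fibrils begin to form, and then complete gelation for 30 minutes at 37 °C before feeding. With that order, even 50% strain permits survival and aligned growth. For each collagen lot, image a labelled sample and adopt the earliest release that orients it well. Lowering the strain alone is an untested remedy, and the longest safe hold is unknown.

Base approval on live/dead staining plus a metabolic assay, both compared with unstretched gels of the same age. Inspect alignment separately, and treat wrinkles or buckled fibrils as warnings of late release.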